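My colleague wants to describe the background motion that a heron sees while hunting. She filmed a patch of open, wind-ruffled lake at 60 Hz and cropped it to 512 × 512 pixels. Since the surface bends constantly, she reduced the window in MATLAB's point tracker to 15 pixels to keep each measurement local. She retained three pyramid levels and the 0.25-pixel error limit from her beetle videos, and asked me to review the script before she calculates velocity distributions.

The window needs to go the other way. On ripples, even the default 31 pixels can give large false jumps, probably because one wavelet is mistaken for another. Those jumps would exaggerate her distribution's variance and kurtosis and make the motion seem less persistent.

She should set `BlockSize` to `[129 129]`, so that each match draws on many wavelets, and `NumPyramidLevels` to 1, so that distant lookalikes stay out of reach. She should also raise `MaxBidirectionalError` to 8, because her beetle limit can reject most lake tracks.

I would then seed minimum-eigenvalue features on many frames, follow them 32 frames in both directions, difference successive positions and subtract the mean velocity of all tracks together.

The settings have only qualitative support from a few movies. She can check them by overlaying tracks from 31-, 65- and 129-pixel windows and comparing spikes and survival, keeping a smaller window only if jumps are just as rare. Her write-up should say that she measured spatially smoothed image motion, and that surviving tracks tend to understate its extremes.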